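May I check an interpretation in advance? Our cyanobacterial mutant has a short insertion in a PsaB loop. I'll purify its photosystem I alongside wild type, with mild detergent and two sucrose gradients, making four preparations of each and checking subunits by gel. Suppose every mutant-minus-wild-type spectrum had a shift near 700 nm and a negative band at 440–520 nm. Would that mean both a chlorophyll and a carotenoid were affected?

You would be locating a molecule within a complex using a method that also sees its immediate surroundings. That tends to turn neighbours into members, and repetition won't help if the neighbours are reliably there. Microscopists find this with caveolae, tiny membrane pits: proteins belonging to the clathrin-coated pits beside them overlap in the image and get the wrong address.

For you, the neighbour is weakly attached carotenoid. It can remain unequal after two gradients, even with identical subunits, and produces mutation-like signals at 350–520 nm. If wild type consistently retains more, all four comparisons will report a loss from an intact mutant. It wouldn't explain the shift near 700 nm.

Before claiming both, take the two strains' samples through an additional gentle gradient: 10–30% sucrose, 0.05% dodecyl maltoside, 240,000 × g, 12 hours. Collect the same oligomer and recalculate the difference with the same scaling. If the negative band vanishes and the shift is unchanged, claim only the chlorophyll. Evidence on how many gradients suffice is thin, so repeat if the band just weakens. Ascribe it to an integral carotenoid only if it persists.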